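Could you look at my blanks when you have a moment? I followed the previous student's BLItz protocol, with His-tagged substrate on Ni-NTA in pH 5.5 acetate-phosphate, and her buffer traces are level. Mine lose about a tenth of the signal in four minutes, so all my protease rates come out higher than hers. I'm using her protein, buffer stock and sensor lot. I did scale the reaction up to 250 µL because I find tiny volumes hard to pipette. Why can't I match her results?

My best bet is the volume. At 250 µL you're presumably using the tube, whereas she probably used the 4 µL drop holder. His tags hold weakly at pH 5.5, so substrate leaches off in the tube and looks like cleavage. In a drop, net loss essentially stops, probably because released protein stays nearby and rebinds.

1. Run a full-length blank in each format. If only the drop is level, that explains it. If both fall, check the buffer's actual pH and match her loading level.
2. To match her rates, wash for 60 seconds in the tube, then 30 seconds in a fresh drop to let the trace settle, and replace that drop with protease. Keep drops under five minutes to limit evaporation. Reverse pipetting with a P10 makes 4 µL easier.
3. To keep 250 µL, subtract a matched tube blank from each run, though mixing differences may still affect rates. If drops also drift, switch to biotinylated substrate on streptavidin.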